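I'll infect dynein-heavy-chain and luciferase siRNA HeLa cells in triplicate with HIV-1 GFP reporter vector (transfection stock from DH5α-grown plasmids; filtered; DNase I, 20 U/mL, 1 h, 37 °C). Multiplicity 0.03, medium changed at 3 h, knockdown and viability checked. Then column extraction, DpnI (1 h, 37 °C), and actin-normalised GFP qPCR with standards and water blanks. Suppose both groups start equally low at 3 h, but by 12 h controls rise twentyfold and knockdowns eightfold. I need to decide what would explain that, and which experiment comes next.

GFP DNA can come from reverse transcription or from plasmid carried over in the stock. Some plasmid may survive DNase, but DH5α DNA is Dam-methylated, so DpnI removes it as a template provided the amplicon spans a GATC site. More decisively, leftover plasmid cannot plausibly increase eightfold or twentyfold after the inoculum is removed. The rise represents new viral DNA.

That DNA may stay cytoplasmic, enter the nucleus, circularise, integrate or be degraded. Whole-cell column extraction with proteinase K recovers the surviving forms, so altered location alone should not hide 60% of the signal. Actin corrects for cell input.

The remaining ambiguity lies upstream. Equally low values at 3 h are probably near background and do not establish equal entry. Dynein depletion disturbs endosomes, which could matter if the vector carries VSV-G. Fusion would have to fall by roughly 60% to explain everything, which is less likely for an envelope that fuses in early endosomes, but this is readily measured.

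The likeliest explanation is that dynein depletion reduces or delays reverse-transcript accumulation, to about 40% of control at 12 h, perhaps through altered core transport or uncoating. The next experiment is a 3 to 24 h time course of early and late reverse-transcription products, with a nevirapine control and a parallel BlaM-Vpr fusion assay. Normal fusion with fewer late products would place the defect after entry and justify a capsid-stability assay, while catching up by 24 h would indicate a delay.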